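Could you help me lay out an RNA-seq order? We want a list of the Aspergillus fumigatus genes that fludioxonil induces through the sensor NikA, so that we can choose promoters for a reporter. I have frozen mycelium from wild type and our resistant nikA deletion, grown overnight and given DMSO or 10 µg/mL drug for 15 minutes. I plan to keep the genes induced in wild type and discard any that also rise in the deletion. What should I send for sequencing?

Hold the order until you have checked the dose. Wild-type growth is 90% inhibited (the IC90) near 0.1 µg/mL, so your samples received about 100 times that. Such an excess can partly activate the SakA kinase pathway without NikA, even in a resistant strain. Your filter could discard the very genes you want.

Estimate your own wild-type IC90, remembering that plates only roughly predict liquid cultures. Give both strains DMSO and 1, 10 and 100 times that concentration, using the culture age, medium and exposure planned for sequencing. Measure SakA phosphorylation and a few known target transcripts. Compare each strain with its own DMSO control and with untreated wild type, since resting phosphorylation may be higher in the deletion.

Expect the deletion to stay flat at the lower two doses and respond partly at the highest. That boundary rests on limited evidence, so let your pilot decide. Sequence both strains, with vehicle controls, at the lowest dose that clearly activates wild type. Select genes whose induction is significantly reduced in the deletion, and report the dose with the list.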